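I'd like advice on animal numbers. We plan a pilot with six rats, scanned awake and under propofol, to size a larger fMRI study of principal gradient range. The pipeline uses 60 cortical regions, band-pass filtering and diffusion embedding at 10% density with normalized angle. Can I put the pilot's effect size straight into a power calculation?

That number will describe your processing as well as your rats, because it comes after most of a small matrix has been thrown away. If processing mutes a difference, every calculation built on it inherits the loss.

You will retain six connections per region and then compress their similarities. In macaques such settings can conceal anaesthetic contraction, probably by weakening contrast. I suspect the same in rats, in which case you would request too many animals or drop a feasible study.

Settle the analysis before the numbers. Cosine or 50–90% density may catch what the defaults miss, while alpha seems unimportant. Designate cosine at 10%, alpha 0.5, as primary now, and also put the pilot through normalized angle at 10%, 50% and 90%. Raise density everywhere if any graph fragments. Report all four effect sizes to show how much settings matter in rats, and calculate power from a cautious estimate for the primary, even if another looks better.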